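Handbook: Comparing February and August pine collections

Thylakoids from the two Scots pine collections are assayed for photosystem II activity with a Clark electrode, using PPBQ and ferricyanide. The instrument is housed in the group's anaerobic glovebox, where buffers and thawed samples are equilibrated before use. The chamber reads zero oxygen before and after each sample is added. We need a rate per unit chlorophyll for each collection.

Light-driven uptake distorts pine thylakoid measurements when the assay starts with dissolved oxygen, which normally calls for nitrogen bubbling before and after sample addition. Here both buffer and sample are already oxygen-free, so proceed without bubbling.

1. Seal the loaded chamber without bubbles, so that evolved oxygen stays dissolved.
2. Record dark drift briefly, then illuminate for 60 seconds, keeping timing identical between collections.
3. Fit the early linear rise, because accumulating oxygen can later support uptake.
4. Correct for drift, normalize to chlorophyll and compare the collections as net rates.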